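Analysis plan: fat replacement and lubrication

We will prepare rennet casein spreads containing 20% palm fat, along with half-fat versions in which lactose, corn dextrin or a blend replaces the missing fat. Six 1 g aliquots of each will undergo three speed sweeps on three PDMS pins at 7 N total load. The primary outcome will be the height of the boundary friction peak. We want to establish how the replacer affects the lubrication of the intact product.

Each aliquot yields one curve from fresh material and two from material already sheared. Shearing lowers and narrows the peak in these spreads, less so with dextrin alone, and shrinks differences among the half-fat recipes. Discarding or pooling first sweeps would understate those differences.

We will first confirm that a new aliquot restores the high peak on cleaned, used pins; failing that, we will condition the pins and retest. The primary outcome will come from the mean of six first sweeps, each begun on clean surfaces. Second and third sweeps will be averaged separately as secondary outcomes.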